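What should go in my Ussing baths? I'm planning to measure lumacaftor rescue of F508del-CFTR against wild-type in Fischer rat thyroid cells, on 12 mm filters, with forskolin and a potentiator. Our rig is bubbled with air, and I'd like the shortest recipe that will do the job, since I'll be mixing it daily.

Best answer: Be careful with "shortest". Trimming a solution to salts and fuel can remove something that a response relies on, and the cells then seem incapable. Isolated muscle can show no extra protein synthesis when stretched in simple buffer, yet respond in complete medium. For you, the easy thing to drop is phosphate, which many HEPES salines lack, and lumacaftor would take the blame.

Without phosphate, expect only about a quarter of the rescued current in these cells. Wild-type doesn't detectably change, so normalising won't save you. Use a NaCl-based HEPES saline with glucose, calcium and magnesium, and supply potassium as 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄ on both sides. Don't swap out apical sodium, because that abolishes the benefit.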